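About 540 joules of sonication per millilitre can turn an E. coli suspension into a good extract for cell-free protein synthesis. Twice that energy gives a less active one, possibly because harsh lysis releases interfering material. As with many preparative steps, effort beyond a certain point degrades the product.

Consider a worked case.

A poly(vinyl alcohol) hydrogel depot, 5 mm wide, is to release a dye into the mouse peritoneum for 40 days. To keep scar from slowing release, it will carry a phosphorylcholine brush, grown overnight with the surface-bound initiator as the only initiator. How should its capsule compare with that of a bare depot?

Nothing here holds the preparative step to a moderate level. Chain growth, like sonication, can run past its useful range, so a forecast of easier release is probably too hopeful.

Expect a thicker capsule. Unrestricted brushes can reach micrometres and, though perfectly wettable, provoke several times the fibrosis of bare gel, probably because they are rough. A warm incubation and spin partly rescue an oversonicated extract, but no such rescue is established here, so growth must be limited from the start.

Include 50 mM sacrificial initiator with 500 mM monomer. The resulting brush of about ten units barely shifts the contact angle but can prevent encapsulation. Confirm surface phosphorus, and use only depots no rougher than bare gel.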